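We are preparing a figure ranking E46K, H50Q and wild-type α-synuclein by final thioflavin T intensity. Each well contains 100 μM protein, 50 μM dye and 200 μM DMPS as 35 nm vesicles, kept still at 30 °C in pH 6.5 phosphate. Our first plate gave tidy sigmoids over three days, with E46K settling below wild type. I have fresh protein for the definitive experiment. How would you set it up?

A plateau on DMPS can be just a pause between transitions. E46K can climb three times, the last at around two weeks, and end fifty or more times above wild type. Three-day intensities may therefore give the opposite order to later ones.

Above all, schedule 600 h and collect no fewer than 400 h for all three proteins. Read every 20 minutes in a foil-sealed nonbinding plate with 0.01% sodium azide. Choose a fixed gain that puts wild type's plateau below 1% of the maximum, since saturation would look like completion.

Take an initial circular dichroism spectrum, then harvest extra wells for spectra and micrographs at 200, 400 and 600 h. Include wild type, whose fibrils can thicken at constant fluorescence.

Stop early, after 400 h, only if everything has risen and settled. Your figure should show logarithmic traces, each transition's midpoint and height, and rankings at several common times. Verify late rises with another preparation, and measure soluble protein before claiming greater yield. These timings come from one laboratory, so let your slowest trace determine any extension.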